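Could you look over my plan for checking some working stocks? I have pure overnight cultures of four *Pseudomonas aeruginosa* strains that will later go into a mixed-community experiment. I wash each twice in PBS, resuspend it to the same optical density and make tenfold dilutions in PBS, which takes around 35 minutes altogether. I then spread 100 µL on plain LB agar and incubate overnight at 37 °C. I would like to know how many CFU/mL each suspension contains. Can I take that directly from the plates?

Yes, you can. The time to worry about PBS with this species is when the cells go on to LB agar containing triclosan. Roughly half an hour in the buffer can leave them alive but unable to form colonies on those plates, to a degree that differs among strains. That loss requires both the buffer and the triclosan. You are plating on plain LB, where a PBS exposure of about this length does not measurably lower the count, so keep your protocol.

Mix each tube well, change tips between dilutions, and spread duplicate plates from three neighboring dilutions. Choose plates with about 30 to 300 colonies and average the duplicates. Then calculate CFU/mL as colonies × dilution factor ÷ 0.1 mL.

Look for the usual tenfold drop between dilutions, and spread a little of your PBS on its own as a sterility control. Repeat with independent overnight cultures so that you can report a mean and spread for each strain. You need no correction factor or change of medium.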